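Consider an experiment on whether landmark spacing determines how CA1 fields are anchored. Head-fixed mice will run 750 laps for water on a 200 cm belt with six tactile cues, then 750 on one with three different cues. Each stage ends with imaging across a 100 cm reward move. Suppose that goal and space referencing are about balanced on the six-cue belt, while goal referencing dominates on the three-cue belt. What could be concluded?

The treatments are given in a fixed sequence to subjects that remember. Equal training makes unfamiliarity an unlikely explanation, but the later treatment still inherits the consequences of the earlier one and receives the credit for them.

The sparse belt is here always the second environment. The result would show a bias that outlasts training, yet blaming the missing landmarks could be wholly mistaken, since another six-cue belt might have done the same.

Simply coming second can leave a belt's CA1 map mostly goal-referenced, even at matched lap counts. The mechanism is unproven, the data are few and laboratories report conflicting outcomes, so the experiment must test for this itself.

Start half the mice on each belt, and complete the first test before introducing the other. Comparing those first tests isolates the belt's contribution. Then test the second belt both on introduction and at 750 laps, recording about 100 laps per reward position, alongside controls retested on their starting belt. A bias that accompanies three cues in either order implicates the cues. One that persists on whichever belt came second, beyond any change in controls, implicates history.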